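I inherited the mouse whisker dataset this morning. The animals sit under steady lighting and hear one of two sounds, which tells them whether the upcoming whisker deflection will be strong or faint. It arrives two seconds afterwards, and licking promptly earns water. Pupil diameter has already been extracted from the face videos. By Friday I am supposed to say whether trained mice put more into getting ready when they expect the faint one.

My default would be to average diameter at the end of the delay and subtract the pre-sound level, but that could miss the effect altogether. If the mice engage only as the deflection approaches, their pupils will barely have separated by then. A baseline that old probably adds drift too.

I need the steepness of the rise instead. I'll regress cleaned diameter on seconds for each mouse's faint and strong averages, then compare the two coefficients within animals. Faster widening on faint trials would suggest extra preparation.

Which samples should go in? The human starting point is 700 ms before the stimulus through 300 ms after, but it is only lightly tested and I can't assume it transfers. I'll collapse across sounds, mark where the final climb starts, make sure I stop ahead of any deflection or licking response, and freeze those limits before splitting the trials.

Afterwards I'll check that a line fits, that nudging the limits preserves the sign, and that steeper climbs precede earlier licks. Average diameter goes in as a supporting measure.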